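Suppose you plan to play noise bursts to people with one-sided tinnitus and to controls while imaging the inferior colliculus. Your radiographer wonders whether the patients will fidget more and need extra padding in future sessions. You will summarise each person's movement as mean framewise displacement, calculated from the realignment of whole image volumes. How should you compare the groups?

Some of you are already reaching for a second colliculus outline, so let us remember what that is for. When we measure how strongly this nucleus responds to sound, we must decide where it ends and which voxels count. Patients can exceed controls with individual tracings and voxels chosen for each condition, yet no longer differ significantly with a template and one fixed set. For that question, we change the outline and the voxel rule separately.

Now look at where today's number comes from. Realignment estimates three translations and three rotations for the entire volume. You could redraw the colliculus all afternoon and none of those six values would move.

So do the ordinary thing. Average the displacement over each person's run, giving one value per participant. Plot the two groups, and estimate their difference with a Welch confidence interval, taking logarithms first if the values are strongly skewed. We will give the radiographer that single comparison to decide on the padding.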